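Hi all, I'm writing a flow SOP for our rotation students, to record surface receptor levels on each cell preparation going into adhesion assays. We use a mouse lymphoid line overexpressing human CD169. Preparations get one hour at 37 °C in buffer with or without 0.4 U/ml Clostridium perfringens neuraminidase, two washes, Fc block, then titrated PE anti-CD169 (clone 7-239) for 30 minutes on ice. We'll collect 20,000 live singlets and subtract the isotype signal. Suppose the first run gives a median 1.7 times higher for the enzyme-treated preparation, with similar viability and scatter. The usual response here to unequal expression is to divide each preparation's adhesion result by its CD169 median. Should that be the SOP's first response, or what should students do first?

Dividing by the median assumes that brighter staining means more receptor, so let's see whether we believe that. Similar viability and scatter, with gating on live singlets, argue against dead cells, clumps or larger cells. Fc block and isotype subtraction make nonspecific binding an unlikely explanation, and 20,000 events give a precise median, although one run doesn't establish reproducibility.

Could the cells really have gained 70% more surface CD169? They are the same line and spent the same hour at 37 °C. That is little time for so much new synthesis, though altered trafficking remains possible.

The enzyme offers a more direct explanation. CD169 binds sialic acid and can be occupied by sialylated molecules on its own cell. Neuraminidase removes those ligands and reduces surface charge. Since 7-239 blocks CD169 ligand binding, its access could well improve when they go, giving more PE signal from the same number of receptors. Titrating the antibody doesn't guarantee that it reaches masked epitopes.

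If that is happening, dividing would remove part of the very effect we want to measure, because unmasking can also increase adhesion. A real 1.7-fold gain in adhesion would become no change at all. Division also assumes that adhesion is proportional to receptor number, which is unsafe for multivalent binding.

We can separate access from trafficking by stopping the cells from moving receptor before they meet the enzyme. The SOP should therefore have students first lightly fix one untreated preparation, split it, incubate with or without neuraminidase, and stain as usual, with an unfixed pair alongside to confirm the shift and show that staining survives fixation. A rise that persists in fixed cells points to epitope access, while its loss leaves a real surface change open. Students should report adhesion undivided, with the median recorded beside it as antibody binding. We can be confident that automatic division is wrong, and moderately confident that unmasking explains the shift.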